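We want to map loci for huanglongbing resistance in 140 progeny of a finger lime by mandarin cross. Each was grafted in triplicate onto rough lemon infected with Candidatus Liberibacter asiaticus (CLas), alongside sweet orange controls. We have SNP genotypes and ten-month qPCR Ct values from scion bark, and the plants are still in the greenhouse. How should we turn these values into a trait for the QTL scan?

Start from what puts target DNA in a bark sample:

Stem signal = cells grown in the scion + cells imported from the rootstock, each counted alive or dead.

Susceptibility concerns the first term, but qPCR reports the sum. The rootstock probably supplies cells continuously through the shared phloem, so resistant scions can read positive up to the tip, occasionally as strongly as sweet orange. No sampling height or cutoff isolates the first term, and a scan on bark Ct could partly map transport.

The trait must therefore come from whether infection establishes in leaves or passes onward.

1. Verify the challenge in every rootstock. Begin with Ct up to 34 as positive, 34–36 as suspect, and above 36 as negative. Take the controls through everything below.
2. Assay midribs and young flush apart from stems, repeatedly, ideally for two years.
3. Separate the tissue from its supply. Graft two 3–5 cm apical budwood pieces onto healthy sweet orange, assaying part of each. Tip-prune recipients at three months and test their leaves at 12 and 24 months. Do this early, since rootstock decline can kill resistant scions too.
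4. If practical, root cuttings and test their leaves after ten months.
5. Finally, cut each scion to 5 cm above the union and test new leaves 30 days later, because regrowth pulls bacteria upward.

Code progeny as 1 for reproducible leaf infection or transmission comparable to controls. Code them as 0 when leaves, regrowth, and recipients stay negative while controls turn positive, whatever the bark reads. Failed propagations are missing observations, and unresolved progeny remain uncoded. Scan this binary trait.

This reasoning has been checked in few genotypes, without direct viability measurements, so low-level infection remains possible. Repeat the scan without the stem-positive zeros to see how much your peaks depend on them.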